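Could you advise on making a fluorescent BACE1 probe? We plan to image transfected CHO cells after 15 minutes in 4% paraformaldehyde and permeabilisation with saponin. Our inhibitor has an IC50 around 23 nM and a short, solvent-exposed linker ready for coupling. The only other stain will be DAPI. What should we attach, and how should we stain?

Most people would ask whether a charged probe can get inside, but your saponin takes care of that. I would think harder about doubling the size of a small ligand, because the target then meets a different molecule. Even a whole protein can suffer: a bulky tail tag makes the A2A receptor much less responsive to agonists, probably by crowding its signalling partner.

Your dye will likewise influence binding, exposed linker or not, and the wrong one would make a good transfection look like a failure. On this inhibitor, that one happens to be Alexa647, which stains unfixed overexpressing cells but fails after your fixation.

So put affinity before autofluorescence and attach Alexa488. Like its fellow rhodamine Alexa568, it gives a conjugate over a hundred times more potent. Confirm potency beside the parent, then stain at 100 to 300 nM for 15 minutes at room temperature. Include a coverslip preincubated with 2 µM unlabelled inhibitor, which should stay dark.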